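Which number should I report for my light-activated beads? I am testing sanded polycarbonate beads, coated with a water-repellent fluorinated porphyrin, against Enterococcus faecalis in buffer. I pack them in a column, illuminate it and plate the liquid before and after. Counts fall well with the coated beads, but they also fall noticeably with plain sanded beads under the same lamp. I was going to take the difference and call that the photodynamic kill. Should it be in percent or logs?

Use logs, but run coated beads in the dark before you subtract anything. Cells can stick to rough polycarbonate, and your coating has replaced that surface. Although you might expect a hydrophobic film to catch more bacteria, a fluorinated one can almost abolish the loss. You would then be deducting a background that your coated column does not have, and understating the kill.

Run coated and plain beads, each lit and dark, at least in triplicate. Match roughness, packing, aeration, temperature and sampling times. For each, calculate L = log10(initial count / final count). Assuming that the losses act independently:

Photodynamic effect = [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)].

The second bracket removes damage from light or heat. If it is near zero and the coated dark loss is negligible, report essentially the whole reduction, and list the plain bead loss separately.

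Evidence for reduced adhesion is limited to one E. coli strain and one coating, so enterococci may differ. If your coated dark loss is substantial, recover and plate the attached cells and compare total survivors.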